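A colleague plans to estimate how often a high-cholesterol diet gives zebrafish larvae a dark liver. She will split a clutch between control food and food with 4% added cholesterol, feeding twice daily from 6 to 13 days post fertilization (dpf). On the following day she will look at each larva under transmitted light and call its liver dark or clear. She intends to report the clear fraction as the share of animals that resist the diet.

Her count would label many responsive larvae as resistant. At 14 dpf, roughly a quarter to a third of cholesterol-fed larvae have clear livers, whether they have just eaten or have gone 24 hours without food. The diets already differ by then, so nothing in the result would warn her. After a 48-hour fast, nearly all cholesterol-fed livers are dark, and equally fasted controls remain clear.

The feeding plan can stay as it is. After the last meal at 13 dpf, she should withhold food from both groups for two full days and score at 15 dpf, with the dishes coded to hide the diet. If she wants a number for each larva, she can photograph at fixed exposure and white balance, then divide the liver's mean gray value by that of the adjacent muscle.

Richer food would not rescue the earlier count, because even 8% cholesterol leaves about a third of livers clear in fed larvae. She should keep the dose at 4% and move her scoring to the end of a 48-hour fast.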